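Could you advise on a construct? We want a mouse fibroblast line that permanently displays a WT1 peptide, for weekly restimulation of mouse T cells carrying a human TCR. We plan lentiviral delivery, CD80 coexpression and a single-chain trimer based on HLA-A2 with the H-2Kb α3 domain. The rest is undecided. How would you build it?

Your heavy chain is a hybrid, whereas the familiar templates were developed for unmixed molecules. A template's record may not carry over once its parts have new partners. If yours didn't, the cultures would dwindle, and you would probably blame costimulation.

In mouse tumor cells, this chimera can be completely nonstimulatory when combined with mouse β2m and either Y84A or a disulfide trap. The cause is unresolved, and in fibroblasts I can only suspect the same.

I'd begin with the best-supported combination: human β2m, native Y84 and H74L. Which of them is essential isn't known. Use glycine-serine linkers of 15 residues after the peptide and 20 after β2m, without cysteine. Verify your T cells on peptide-pulsed cells expressing the untethered heavy chain, then bank the fibroblasts only if they elicit more cytokine than a matched line displaying an irrelevant epitope.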